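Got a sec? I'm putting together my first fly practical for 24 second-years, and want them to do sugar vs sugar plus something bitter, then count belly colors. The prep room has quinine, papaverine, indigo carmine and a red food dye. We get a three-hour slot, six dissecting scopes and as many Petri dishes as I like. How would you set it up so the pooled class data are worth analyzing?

I'd use quinine, with twelve pairs of students running four plates each. Two plates offer 5 mM sucrose against 5 mM sucrose plus 1 mM quinine, one with the quinine in red and one with it in blue. The other two offer plain sucrose in both colors to measure dye bias. That gives you 24 test plates and 24 controls. Papaverine is also aversive, but one well-replicated compound makes a better first practical. If you do use it, keep it in red on every test plate, because it can make indigo carmine less visible over time, hiding flies that ate it.

Make the foods in 1% agarose or agar, adding quinine and dye once it has cooled to about 55°C. Start with 0.25 mg/mL indigo carmine, made fresh because it fades, and about 1% liquid red food dye. Put eight alternating 20 µL drops in each dish and keep the lids on.

You'll need about 2,000 flies, three to seven days old. Sort them into vials of 40 two days ahead, then starve them for 20 to 24 hours on wet tissue. Have students tap them in without anesthetic, after practicing on spares.

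Allow 30 minutes for briefing and loading, 90 for feeding in a dark box near 25°C, 15 in the freezer and 45 for scoring and pooling. With two pairs per scope, scoring is the bottleneck, so teach it during the feeding period using flies you've fed red, blue and mixed food. Code the plates so students score blind.

Have everyone enter red, blue, purple and uncolored counts in one shared sheet. After decoding, calculate each plate's index as (quinine color minus plain color) divided by all colored flies, including purple, so negative means avoidance. For controls, designate a mock quinine color beforehand, half red and half blue. Agree in advance to exclude plates where fewer than half fed, and compare tests with controls using plates as the replicates.

Run four plates yourself the week before, checking that both foods hold their color. If belly colors are faint, double the dyes, and if avoidance is weak, try 3 to 5 mM quinine, preferably the more soluble hydrochloride.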